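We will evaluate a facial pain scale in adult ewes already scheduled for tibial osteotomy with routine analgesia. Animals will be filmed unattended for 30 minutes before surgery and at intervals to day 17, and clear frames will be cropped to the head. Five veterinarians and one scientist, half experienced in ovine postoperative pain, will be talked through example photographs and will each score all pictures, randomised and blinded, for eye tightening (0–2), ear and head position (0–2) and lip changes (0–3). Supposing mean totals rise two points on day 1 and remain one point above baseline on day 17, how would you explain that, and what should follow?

Facial scales work because pain changes muscle tension around the eyes, ears and mouth. Here those changes sum to a score from 0 to 7, with each ewe providing her own baseline, and unattended filming limits her tendency to hide discomfort.

Scoring is subjective, and experienced observers may mark higher or lower than novices. However, all six score every picture, so a strict or lenient scorer shifts baseline and postoperative values alike. Blinding and random order keep expectation and drift from following the time course. Disagreement will add noise, but it is very unlikely to create this pattern.

The best explanation is acute postoperative pain on day 1, despite routine analgesia, easing to milder discomfort by day 17. That is plausible, since an osteotomy takes many weeks to heal.

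The next step is to report changes with confidence intervals, treating the ewe as the unit, alongside agreement between observers. Compare scores with lameness, review the strength and duration of analgesia, and check that scores fall after additional pain relief.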